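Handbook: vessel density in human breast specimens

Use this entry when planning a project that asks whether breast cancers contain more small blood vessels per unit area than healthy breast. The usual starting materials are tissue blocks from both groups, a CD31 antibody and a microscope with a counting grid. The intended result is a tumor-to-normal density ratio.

A quick CD31 count can overstate that ratio. Normal lobular capillaries can stain only for CD36, whereas invasive carcinoma vessels stain for CD31 and mostly lack CD36.

1. Co-stain a few sections per group for CD31, CD36 and laminin, because labs' results disagree.
2. Require a laminin sheath plus a lumen, single-file red cells or continuity with CD31-positive vessels. If pericytes contribute CD36 signal, simply counting cells would exaggerate the loss.
3. Compare CD31 and either-marker counts inside lobules, where the risk lies. Keep CD31 if they nearly match. Otherwise, try counting validated vessels with either marker first.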